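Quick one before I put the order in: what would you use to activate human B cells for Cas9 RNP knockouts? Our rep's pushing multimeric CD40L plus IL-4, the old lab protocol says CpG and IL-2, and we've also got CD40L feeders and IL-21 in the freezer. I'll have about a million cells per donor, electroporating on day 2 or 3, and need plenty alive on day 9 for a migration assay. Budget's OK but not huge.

I'd use your CD40L feeders and IL-21. Feeders generally give the best recovery and expansion, whereas CpG with IL-2 favours memory cells and plasmablast differentiation. Start without IL-4, since adding it to this combination can lower viability and yield, especially if the feeders express a lot of CD40L.

1. Seed B cells at about 250,000 per ml on irradiated or mitomycin-treated feeders, with 10 to 20 ng/ml IL-21.
2. On day 3, gently collect the blasts, leaving the feeders behind. Complex about 40 pmol Cas9 with 100 pmol synthetic sgRNA for 15 minutes per 0.5 to 1 million cells, and use your electroporator's primary B cell settings.
3. Add warm medium immediately and return the cells to fresh feeders, splitting every two or three days. Include a control guide for each donor.
4. Check knockout around day 7, along with CD38 and the receptor for your chemokine. IL-21 promotes plasmablast differentiation, which lowers CXCR5 and CCR7, so reduce it or swap it for IL-4 after electroporation if you need those receptors.
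5. On day 9, remove feeders and dead cells, then rest the B cells in migration medium for an hour or two.

Multimeric CD40L with IL-4 is the better choice if you need feeder-free cultures, but it costs more and usually yields fewer cells. Try one donor through to migration first, using a B2M guide for an easy flow readout of editing. IL-4's effect may differ with your feeders or after electroporation, so order just a small vial and compare day 9 live counts with and without it in that run.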